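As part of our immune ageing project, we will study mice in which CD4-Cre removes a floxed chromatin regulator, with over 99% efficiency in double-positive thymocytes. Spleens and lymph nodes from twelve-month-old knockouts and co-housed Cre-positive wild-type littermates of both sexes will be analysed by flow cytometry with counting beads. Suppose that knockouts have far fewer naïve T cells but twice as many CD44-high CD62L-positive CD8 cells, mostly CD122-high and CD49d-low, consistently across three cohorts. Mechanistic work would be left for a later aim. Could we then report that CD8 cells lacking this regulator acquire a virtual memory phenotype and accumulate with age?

The cytometer counts cells with a particular set of surface markers. Beads establish that the doubling is absolute, so it cannot be a proportional effect of losing naïve cells. Low CD49d with high CD122 argues against conventional antigen-experienced central memory cells, while co-housed Cre-positive littermates and three cohorts make Cre toxicity, housing and chance poor explanations.

The claim, however, concerns cells lacking the regulator, and a cell that escaped deletion would stain in the same gate. The 99% efficiency seems to exclude this, but it was measured in thymocytes, before selection and up to a year of peripheral competition. The shortage of naïve cells suggests that deletion may impair T cell production or survival. Any rare cells retaining the gene would then have an advantage in a depleted compartment, where spare IL-7 and IL-15 drive proliferation and produce precisely this virtual memory phenotype.

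The numbers allow it. A hundredfold expansion takes only about seven net doublings, which is feasible over twelve months. Escapees would also face the same favourable conditions in every knockout, so consistency across cohorts cannot distinguish them from deleted cells. The two readings have nearly opposite meanings: the regulator either restrains this population or is needed to sustain it. Establishing which cells were counted therefore cannot wait for the mechanistic aim.

There is also only one age in the design. A twofold excess at twelve months could have been present at two months and remained unchanged.

The proposed statement thus carries a substantial risk of attributing the behaviour of undeleted cells to the knockout. Deletion should first be measured in sorted virtual memory CD8 cells from the old mice, by quantitative genomic PCR for the intact floxed allele, and “accumulate with age” should be dropped unless young mice are compared. Until then, the data show that twelve-month-old knockout mice have twice as many CD8 cells of virtual memory phenotype.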